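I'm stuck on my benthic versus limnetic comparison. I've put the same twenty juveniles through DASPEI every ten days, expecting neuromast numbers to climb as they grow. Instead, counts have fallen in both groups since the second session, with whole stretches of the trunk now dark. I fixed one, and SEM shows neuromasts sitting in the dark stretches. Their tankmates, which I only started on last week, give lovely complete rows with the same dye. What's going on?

Most likely it's the repeated DASPEI, which can make neuromast labelling unreliable in sticklebacks. It labels living, functioning hair cells, so a neuromast can be present under SEM and still stay dark. The complete rows in the tankmates largely clear the dye batch, the water and age, and leave the staining history as the difference. The effect doesn't hold in every lab and its cause is unknown, so check it in your own fish.

One possibility is dye plus light, because DASPEI accumulates in mitochondria and long illumination can injure the loaded cells. Also rule out abrasion from netting and lying on the flank, which would suit whole stretches going dark, and repeated anaesthesia, especially if the MS-222 is unbuffered.

The quickest clue is whether the dark stretches match the side you illuminate or the side the fish lies on. Also revisit your SEM at higher magnification. Missing bundles in otherwise intact skin point to hair cell injury, while scuffed skin points to handling. To test it, give about five fresh tankmates each the full procedure, dye without imaging, or anaesthesia and handling alone. Ten days later, stain them all alongside untouched fish.

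For the comparison itself, I'd stain a fresh subset of each ecotype at each age, once only, and analyse counts against standard length. If you need individual trajectories, first show that restained fish match first-time siblings of the same stage over the whole schedule. In that pilot, try sessions three to four weeks apart, use the lowest dye concentration that works, move fish in cups, and count from brief, dim exposures, though none of these is a sure fix.

Keep your first session's counts, but treat everything from the second onwards as compromised, since the ecotypes may differ in susceptibility. You can rest the remaining fish for a month and restain to see whether the rows return, but keep those counts out of the comparison. If you're short of fish, SEM or hair cell immunostaining at the end will give you final counts that don't depend on dye uptake.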